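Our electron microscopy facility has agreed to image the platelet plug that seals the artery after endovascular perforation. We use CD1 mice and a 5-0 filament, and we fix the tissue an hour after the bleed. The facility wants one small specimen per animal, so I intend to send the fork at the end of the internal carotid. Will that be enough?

Send the whole intracranial internal carotid, cut flush with the carotid canal, along with the fork and the beginnings of both branches. In C57Bl/6 mice, the filament usually seems to pierce the proximal artery, probably because it bends sharply just inside the skull. CD1 mice have a gentler bend, but the fork alone could still miss about half the tears or more. Evidence is sparse, and strain and filament size may both matter, so first check the exit in freshly euthanized mice with your filament left in place.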